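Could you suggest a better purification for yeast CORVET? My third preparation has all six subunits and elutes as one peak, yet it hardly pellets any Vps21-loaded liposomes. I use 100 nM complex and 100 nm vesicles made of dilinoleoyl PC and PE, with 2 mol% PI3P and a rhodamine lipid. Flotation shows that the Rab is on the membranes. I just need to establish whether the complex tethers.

Remake the liposomes before you purify again, and change two things together. Raise PI3P fivefold, to 10 mol%, and restore the complete vacuole-mimic background. CORVET tethers poorly at customary PI3P levels, and extra PI3P will not rescue PC/PE alone, so either change by itself could leave you blaming healthy protein.

Your new film should contain 10% long-chain PI3P, 18% soy PI, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE by moles. Make up the rest with dilinoleoyl lipids: 37.6% PC, 18% PE, 4.4% PS and 2% PA. Keep those chains, since loose packing seems to matter. It is not known which of the other components are essential, so include them all.

Load Vps21 with GTP at one per 1,000 lipids. Give 0.17 mM lipid 10 minutes at 27 °C with your 100 nM complex, then spin for 5 minutes at 2,500 × g. Compare the fractional loss of supernatant fluorescence with buffer-only and Rab-free samples.

The threshold is poorly mapped, so you can refine it afterwards by trading PC for PI3P in steps.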